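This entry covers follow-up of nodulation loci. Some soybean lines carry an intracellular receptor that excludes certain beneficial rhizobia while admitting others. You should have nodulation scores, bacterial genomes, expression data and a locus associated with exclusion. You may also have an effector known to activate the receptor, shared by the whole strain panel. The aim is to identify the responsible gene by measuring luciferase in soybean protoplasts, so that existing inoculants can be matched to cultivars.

1. Check whether admitted strains express the recognised effector intact. If so, the locus may encode a suppressor, since mapping overlooks a trigger that never varies.
2. Clone the trigger and both alleles of every candidate differing in protein or expression, because small differences can matter. Without a known trigger, negative pairings exclude nothing.
3. Measure receptor alone (B) and receptor plus trigger (D). Confirm death, because rescue needs a response to act on.
4. In that same first screen, measure receptor plus trigger plus each allele (S). These are the essential wells, as a suppressor looks inactive with receptor alone. Fix the trigger dose and balance DNA with a neutral construct so dilution cannot mimic rescue.
5. Include receptor plus each allele to detect recognition, and receptor-free wells to detect toxicity or reporter effects. Evidence for this kind of suppression comes from pathogens, so test both explanations in rhizobia.
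6. Calculate (S − D)/(B − D) within each preparation, because batches differ. Look for rescue, even partial, by only the admitted strain's allele, with neither allele changing the baseline.
7. Check that the alleles predict nodulation across the panel, because overexpression can mislead.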